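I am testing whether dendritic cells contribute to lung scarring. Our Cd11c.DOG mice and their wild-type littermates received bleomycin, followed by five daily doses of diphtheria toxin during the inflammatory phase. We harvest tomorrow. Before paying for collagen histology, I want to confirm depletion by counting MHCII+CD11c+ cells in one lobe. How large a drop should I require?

Do not require any drop in that total. With repeated dosing in inflamed lung, CD64+ inflammatory dendritic cells can exceed control numbers and completely conceal conventional dendritic cell loss, even within the CD11b+ gate.

Add XCR1, CD11b, Mgl2, CD26 and CD64 to your stain. Count XCR1+ cDC1s, CD26-high Mgl2+ cDC2s and CD26-low CD64+ inflammatory cells separately. For each, calculate 1 − (mean transgenic count / mean wild-type count). Order the histology if both conventional subsets clearly fall. Evidence for this offset comes from fungal allergy, so let your inflammatory cell counts show whether it occurs after bleomycin.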